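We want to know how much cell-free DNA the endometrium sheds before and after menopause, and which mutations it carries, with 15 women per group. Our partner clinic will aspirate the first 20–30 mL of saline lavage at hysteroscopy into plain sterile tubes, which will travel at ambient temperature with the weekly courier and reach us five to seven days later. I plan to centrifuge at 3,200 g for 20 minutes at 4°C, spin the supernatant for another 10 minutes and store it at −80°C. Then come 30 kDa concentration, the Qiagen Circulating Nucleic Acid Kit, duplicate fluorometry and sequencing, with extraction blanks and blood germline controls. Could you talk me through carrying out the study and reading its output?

The step to examine most closely is the wait in the tube. Saline flushes out endometrial cells, blood and mucus along with free DNA, and it supplies no nutrients, buffering or nuclease inhibition. A plain sterile tube neither stabilises cells nor stops organisms collected through the cervix from growing. Over five to seven warm days, many cells will die and release DNA. At about 6 pg per cell, just 100,000 lysed cells add 600 ng, enough to rival or swamp a plausible native yield. Meanwhile, nucleases degrade the original free DNA.

Your spins remove intact cells but leave released DNA behind. The filter concentrates it, the kit extracts it, and fluorometry counts it along with any bacterial DNA. Blanks and blood controls cannot reveal this. Losses to tube walls and membranes are minor by comparison, and kit carrier RNA matters little with a double-stranded DNA dye.

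As planned, your yields will largely reflect cell content and decay in transit. Because cellularity and bleeding differ with menopause, you could get a convincing but false group difference. Detected mutations may be real, but their fractions will be distorted, leukocyte DNA will hide some, and you could not call them cell-free.

Have the clinic chill the lavage, add EDTA, do both spins within an hour or two, and freeze the supernatant for shipment on dry ice. Do not freeze it unspun. Otherwise, validate a cell-stabilising preservative on split lavages against immediate processing. Then record instilled and recovered volumes and cycle phase, check fragment sizes, and report human DNA per lavage by qPCR alongside blood-filtered variants.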